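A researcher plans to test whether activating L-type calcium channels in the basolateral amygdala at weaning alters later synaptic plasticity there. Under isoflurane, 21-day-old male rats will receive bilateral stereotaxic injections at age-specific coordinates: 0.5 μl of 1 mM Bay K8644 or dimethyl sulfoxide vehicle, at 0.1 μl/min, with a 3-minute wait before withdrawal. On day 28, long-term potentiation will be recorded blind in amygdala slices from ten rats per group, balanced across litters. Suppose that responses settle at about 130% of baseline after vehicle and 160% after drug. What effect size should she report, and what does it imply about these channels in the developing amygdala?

The obvious reading is that Bay K8644 increased later long-term potentiation by 30 percentage points of baseline. Potentiation doubled from 30% to 60%, although the final response itself is only about 23% larger. She should report the 30-point difference with a confidence interval, treating the rat as the experimental unit. A standardised effect size cannot be calculated without the variability.

That reading would be weakened if drug remained in the slices and enhanced calcium entry during recording. However, each injection contains only 0.5 nmol of a small, membrane-permeant, reversibly binding compound, which has a week to clear before the slices are cut and washed. An active residue is very unlikely. Anaesthesia, needle damage and solvent could also affect plasticity, but both groups share them, while litter balancing and blind recording protect the comparison.

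The straightforward interpretation therefore holds. Provided the interval excludes zero, briefly enhancing L-type channel activity at weaning is sufficient to increase the capacity for potentiation in the male rat basolateral amygdala a week later.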